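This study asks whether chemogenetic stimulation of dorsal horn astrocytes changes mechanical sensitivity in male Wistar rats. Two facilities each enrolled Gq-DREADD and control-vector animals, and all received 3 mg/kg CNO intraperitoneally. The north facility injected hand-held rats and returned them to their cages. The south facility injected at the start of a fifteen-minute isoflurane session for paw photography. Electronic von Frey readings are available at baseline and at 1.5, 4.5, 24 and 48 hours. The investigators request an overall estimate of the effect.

A pooled estimate would understate the hypersensitivity and could make the south facility look like a failed replication. Its rats were anesthetized as activation began. Touch and movement at that stage appear necessary for nociceptive synapses to strengthen, and without them the synapses weaken.

We will therefore analyze the dosing conditions separately.

1. For each rat and time, calculate change = threshold − baseline.
2. Within each condition, calculate D = mean DREADD change − mean control-vector change.
3. Report D(awake) as the primary estimate, and D(awake) − D(anesthetized) as the secondary estimate, with confidence intervals from a mixed model with rat as a random effect.

We predict that D(awake) will be negative early and recover by about 48 hours. D(anesthetized) should stay near zero throughout, with neither delayed hypersensitivity nor analgesia assumed. Expression will be verified at both sites.

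Because facility and anesthesia are confounded, confirmation requires both conditions at one site, with groups sized from the present variability. Even that comparison cannot separate anesthetic action from lost sensory input.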